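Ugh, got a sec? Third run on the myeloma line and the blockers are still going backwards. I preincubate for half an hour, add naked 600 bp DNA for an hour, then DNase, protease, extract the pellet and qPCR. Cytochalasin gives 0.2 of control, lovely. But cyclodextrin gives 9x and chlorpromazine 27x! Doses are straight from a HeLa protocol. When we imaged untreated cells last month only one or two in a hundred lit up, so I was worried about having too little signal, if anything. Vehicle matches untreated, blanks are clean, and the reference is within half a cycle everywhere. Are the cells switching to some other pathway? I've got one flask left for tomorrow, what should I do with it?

I'd bet those two drugs are damaging membranes, and you're measuring DNA in leaky or dying cells. Pathway switching is unlikely to give 27x. Cyclodextrin strips cholesterol, chlorpromazine disrupts membranes at high doses, and HeLa conditions can be too harsh for myeloma cells, especially without serum. A drug can block uptake only in your 1 to 2% of cells, but it can let DNA into any of the rest, and DNase and protease may not clear it all. At similar DNA per cell, another 1 to 2% turning leaky would hide complete inhibition, so those two pathways are still untested. Your steady reference doesn't exclude this, because dead cells still contain genomic DNA.

Use tomorrow's flask to find out which cells hold the DNA, and reseed some first. Run vehicle, cytochalasin, and both suspect drugs at full, one-third and one-tenth doses, with roughly 100,000 to 200,000 cells per tube. Add a no-DNA tube, DNA on ice, and briefly heat-killed cells given DNA. Keep your usual timing and digestion, use the labeled fragment from your imaging, and read by flow with DAPI or another compatible viability dye. Keep the scatter gate wide, and check an aliquot with trypan blue before digestion, since the protease and washes can remove dead cells.

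If the extra signal sits in dye-positive cells and disappears when you gate them out, you have your answer. Membranes can also reseal, so include the viability dye during the DNA hour in a duplicate set of vehicle and drug tubes. Only an increase in cells that exclude it throughout would make me pursue another pathway. Look at the untreated positives too, as that 1 to 2% could itself be dead cells, which matters for interpreting your cytochalasin result.

If you can't get on a cytometer, do the same costain on the microscope, or run your usual qPCR with a trypan count for every tube and see whether signal tracks death, though trypan can miss slight leakage.

After that, use doses that keep newly leaky cells well below your 1 to 2%, since even 95% viability isn't enough here. Confirm chlorpromazine still blocks transferrin uptake, and sort cells that excluded dye throughout before extraction. If no dose blocks without leakage, change drugs or move to clathrin or AP2 knockdown. Nystatin could replace cyclodextrin, but titrate it the same way, because which drugs cause damage varies between lines.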